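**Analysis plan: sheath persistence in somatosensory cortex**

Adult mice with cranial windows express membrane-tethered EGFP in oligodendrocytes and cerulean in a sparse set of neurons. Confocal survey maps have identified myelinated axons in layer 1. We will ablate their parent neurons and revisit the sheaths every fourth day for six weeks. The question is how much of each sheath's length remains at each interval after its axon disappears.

**Acquisition.** All lengths, including baselines, will come from two-photon stacks at 950 nm, which avoids exciting cerulean. Confocal maps will serve only for navigation. Affected sheaths can develop dim bridges between bright remnants, and because confocal can miss these, summing the remnants would probably inflate myelin loss. Power, averaging and threshold will be set to reveal bridges in pilot sheaths without axons.

**Scoring.** We will align baseline traces of sheaths roughly parallel to the pia with later stacks. Analysts will work on eight-slice projections and review each suspected gap slice by slice at increased contrast. Bridged remnants will count as one sheath, bridges included. Deductions will be restricted to shortened ends and signal-free gaps exceeding our working limit of 1.5 µm.

**Outcome.** Percent remaining will equal 100 × current length / baseline length.

**Validation.** The expected confocal bias has only qualitative support. One session will therefore capture healthy and degenerating sheaths in both modes, and a deficit specific to degenerating sheaths will estimate it. We will acknowledge that two-photon detection may also be incomplete.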